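Can a cell make more of something available without containing more of it? Damaged mitochondria spill cytochrome c into the cytosol. In brain immune cells exposed to amyloid beta, it probably moves on into shed vesicles, so the line that spills more can show less.

Likewise, a metabolite that carries a drug's effect can become scarcer inside treated cells, possibly through export. Anyone testing only the compounds that accumulate will miss it. Both readings may overlook a way out.

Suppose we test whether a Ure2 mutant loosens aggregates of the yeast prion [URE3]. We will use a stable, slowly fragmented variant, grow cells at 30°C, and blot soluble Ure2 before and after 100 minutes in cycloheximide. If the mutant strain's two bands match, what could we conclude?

Here too, one pool reports on its supply, and an open drain can hide that supply. Soluble Ure2 corresponds to the cytosolic protein or metabolite, and binding to aggregate ends is the drain. Concluding "no release" could discard an active mutant.

In weak variants of the Sup35 prion, capture continues without translation, so soluble protein falls, and extra disassembly may merely cancel the fall. For Ure2 this is a suspicion requiring its own baseline. Measure after/before ratios in at least five cultures per strain, and compare the mutant with wild type, not with 1. Conclude enhanced release only if its ratio is higher and inhibiting the disaggregase Hsp104 with 3 mM guanidine hydrochloride restores a decline.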